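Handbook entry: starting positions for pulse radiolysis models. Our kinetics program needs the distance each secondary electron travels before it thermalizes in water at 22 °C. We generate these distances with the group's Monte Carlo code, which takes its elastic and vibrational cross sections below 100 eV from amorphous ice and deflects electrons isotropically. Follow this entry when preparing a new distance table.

A default run overestimates distances, possibly severalfold, especially below 20 eV, because ice elastic values randomize direction too slowly.

1. Load liquid-derived elastic mean free paths λ, using σ = 1/(nλ) with n = 33.4 nm⁻³, because rescaling ice cannot fix every energy.
2. Sample their matching angular distributions, because deflection size matters alongside collision frequency.
3. Check photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation, about 7–8 nm, at 8–14 eV. Do both yourself, because a wrong model can match one and results differ between laboratories.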